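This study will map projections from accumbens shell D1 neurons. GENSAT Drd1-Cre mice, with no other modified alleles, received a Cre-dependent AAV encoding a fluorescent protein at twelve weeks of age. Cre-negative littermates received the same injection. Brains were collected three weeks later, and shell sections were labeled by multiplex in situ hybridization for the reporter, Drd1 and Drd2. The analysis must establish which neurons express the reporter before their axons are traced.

Specificity will be assessed by ordinary co-labeling counts within the injection site. A more elaborate design is needed when this driver is crossed to a floxed gene. An inherited allele is exposed to Cre throughout life, and its mRNA can disappear from most shell D2 neurons, so both populations must then be judged against Cre-negative and germline-null tissue. Here, the only recombinable DNA arrived at twelve weeks. Earlier Cre expression could not have acted on it, and no endogenous gene is being deleted. No null tissue or retention calculation is therefore required.

A scorer blind to genotype will classify reporter-positive cells as Drd1 only, Drd2 only, both or neither. Specificity will be the number of cells positive for both reporter and Drd1 divided by all reporter-positive cells. Coverage will be the same numerator divided by all Drd1-positive cells in the injected area. The injected littermates will provide the usual check for Cre-independent expression. Values will be summarized per mouse, and tracing will proceed if labeling is essentially confined to Drd1-positive neurons.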